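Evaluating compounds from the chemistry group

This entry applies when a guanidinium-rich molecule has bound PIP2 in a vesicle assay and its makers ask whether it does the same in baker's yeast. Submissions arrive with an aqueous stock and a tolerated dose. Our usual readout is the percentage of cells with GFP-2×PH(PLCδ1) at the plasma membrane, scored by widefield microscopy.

1. Partly deplete PIP2 by inducing myristoylated p110α, aiming for intermediate labeling. Undepleted cells can conceal binding, probably because the probe wins the competition, while severe depletion leaves nothing to lose.
2. Score active and kinase-dead strains after five hours with and without compound. Sequestration predicts a steeper fall in the active strain.
3. Spot probe-free cells expressing soluble or kinase-dead p110α on galactose, with and without compound. Soluble p110α is harmless alone, so selective inhibition adds independent support.
4. Include neomycin, using kanMX-free strains, because it is this assay's only precedent.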